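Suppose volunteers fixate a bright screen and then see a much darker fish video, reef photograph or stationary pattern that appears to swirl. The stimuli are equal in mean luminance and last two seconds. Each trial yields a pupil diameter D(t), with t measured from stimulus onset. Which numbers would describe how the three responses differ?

Let B be the mean diameter over the final 500 ms of fixation, so the response is d(t) = D(t) − B. For videos and photographs, d keeps rising. For illusions, it departs from that course at about a third to half a second, falls, and rises again.

Let E and L be the means of d over the first and last seconds. L contains no early samples, so it omits most of the fall. The overall mean is M = (E + L)/2. It separates categories, but shuffling the samples in time leaves M unchanged, so it cannot distinguish a dip and recovery from a slow rise.

Direction requires a score that uses time order. The least-squares slope does so:

b = Σ(t − mean t)(d − mean d) / Σ(t − mean t)².

Take the sums and means from 400 to 650 ms, confirming that interval in pilot data. Then b < 0 means constriction.

Nothing in this calculation says whether perception or image contrast causes the fall. Therefore plot d from onset, prespecify and report b, L and M, and withhold perceptual claims until you have matched non-illusory controls and motion ratings.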